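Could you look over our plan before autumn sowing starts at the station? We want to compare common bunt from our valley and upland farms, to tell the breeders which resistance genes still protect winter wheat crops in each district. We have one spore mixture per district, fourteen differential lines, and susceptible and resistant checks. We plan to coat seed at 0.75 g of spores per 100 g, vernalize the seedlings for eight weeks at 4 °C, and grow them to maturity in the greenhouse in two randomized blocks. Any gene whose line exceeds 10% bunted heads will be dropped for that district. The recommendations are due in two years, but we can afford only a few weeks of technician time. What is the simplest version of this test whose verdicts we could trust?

The verdicts must predict protection in autumn-sown crops, so the test has to reproduce both infection and the plant's chance to resist it.

The spore dose is heavy but suits a resistance test, and the susceptible check will expose dead inoculum or germination too warm for infection. Pooling spores could dilute a rare virulence, but one mixture per district reasonably addresses the prevailing population, provided it represents the farms.

The harder issue comes after penetration. Bunt enters resistant as well as susceptible seedlings, and the outcome depends on whether it reaches the growing point before the stem elongates. Temperature and plant development affect that contest. Eight weeks of constant cold followed by greenhouse growth could let the fungus through in lines that would hold outdoors, or otherwise alter their response. With a fixed 10% cutoff, even a modest shift could discard a useful gene.

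Would the checks reveal this? They might not, because the susceptible check should be heavily bunted anyway, and the resistant check speaks only for its own resistance. More greenhouse blocks would repeat the same bias.

Field sowing risks weak infection in a warm autumn, but the susceptible check makes that failure visible. Two years should accommodate two harvests, and short rows need little work beyond sowing, weeding and scoring. Sixteen entries with two mixtures in two blocks make 16 × 2 × 2 = 64 rows per season.

The best plan is therefore an inoculated field nursery at the station, sown this autumn and next into bunt-free soil at about 5–10 °C, scoring at least 100 heads per row. Accept a season only if the susceptible check exceeds roughly 50% bunted heads, and treat borderline or conflicting results as unresolved. Clear verdicts for most genes are likely, with good confidence in their field relevance, although the size of any greenhouse bias remains unknown.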